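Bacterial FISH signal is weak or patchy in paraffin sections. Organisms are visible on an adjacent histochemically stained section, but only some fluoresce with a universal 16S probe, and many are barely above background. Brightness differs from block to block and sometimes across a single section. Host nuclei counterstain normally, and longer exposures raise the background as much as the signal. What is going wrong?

The likeliest problem is uneven probe access. Formalin crosslinking varies between blocks and with depth in the tissue, and Gram-positive walls add another barrier. Normal nuclei do not exclude this, because counterstains penetrate easily and report DNA.

On serial sections from a good and a poor block, try 10 minutes in citrate, pH 6, at 95°C, then proteinase K at 0, 5 or 20 µg/ml for 10 minutes at 37°C. For Gram-positives, also test lysozyme at 10 mg/ml for 30 minutes. Improvement points to access, while ghostlike cells indicate overdigestion. Use three changes of fresh xylene and a sealed humid chamber, since residual wax and drying also cause patches.

Next most likely is scarce rRNA, either degraded during processing and storage or low in dormant or antibiotic-treated organisms. Cut fresh sections and try a host 18S probe. Weak host signal in the same areas implicates preservation, whereas strong host signal points to the bacteria themselves. Include a known positive section to check reagents and NON338 to judge nonspecific binding.

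Autofluorescence compounds both problems, and longer exposure cannot separate it from signal. Switch to a far-red dye, ideally on the doubly labeled EUB338 I, II and III mixture.

If cells remain dim, amplify with HCR or CARD-FISH. If they are mycobacteria, whose capsule and mycolic acids shield the wall, consider amylase and pullulanase, SDS, proteases, brief acid and mycolate esterases before lysozyme, with heat last. This may not help everywhere, so compare with your usual pretreatment on an adjacent section. Badly degraded blocks may be unrecoverable, so fix future specimens promptly, thinly sliced, for about 24 hours.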